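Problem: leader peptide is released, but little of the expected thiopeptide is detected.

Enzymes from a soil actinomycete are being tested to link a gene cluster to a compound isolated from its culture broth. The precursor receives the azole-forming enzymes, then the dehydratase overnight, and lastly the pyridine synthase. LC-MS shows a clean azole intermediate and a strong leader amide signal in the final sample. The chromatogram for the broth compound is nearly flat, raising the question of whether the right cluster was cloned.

This pattern arises when cyclization succeeds on a peptide with a different number of dehydrations, placing the product outside the extracted window. While the pyridine synthase is absent, ring closure cannot remove the substrate, and serines that normally survive have time to react. Having the right azoles does not ensure their protection. Lactazole made this way loses water from all five free serines and emerges mainly 18 Da light. Check for the same behavior before rejecting the cluster.

1. Count the serines left after azole formation. For a completed reaction without the synthase, predict one water loss from each, and allow for threonines.
2. Measure the linear peptide immediately before adding the synthase. Its mass should equal the unmodified precursor minus 20.026 Da per azole and 18.011 Da per dehydration. Compare the dehydration count with what the broth compound requires.
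3. Predict the neutral macrocycle as that measured mass minus the leader amide minus 18.011 Da.
4. Search the existing data for this prediction, the native mass and at least one water on each side. Use windows near 0.1 m/z, remembering that doubly charged forms lie 9.005 apart. Keep the leader trace, and inspect ±100 m/z around the quadruply charged precursor for stalled species.
5. Map surplus or missing dehydrations by MS/MS, and test any native candidate against the isolated compound by retention time and fragmentation.
6. Repeat the original schedule beside two others. In one, add dehydratase and synthase together after the azoles. In the other, include everything from the start. With lactazole, these give the +18 Da and native products, respectively. Reasonable starting conditions are 1–2 µM of each enzyme and 10 µM compatible glutamyl tRNA, with its synthetase, glutamate and Mg-ATP, at 25 °C overnight.

The proposed race between dehydration and cyclization rests on semiquantitative evidence from a single pathway. Some thiopeptides naturally form their azoles first, so step 6 is needed to establish how this one behaves.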